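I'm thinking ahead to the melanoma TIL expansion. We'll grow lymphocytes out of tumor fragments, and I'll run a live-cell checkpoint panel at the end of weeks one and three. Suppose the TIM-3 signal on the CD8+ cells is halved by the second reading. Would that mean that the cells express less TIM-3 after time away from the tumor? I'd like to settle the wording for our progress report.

It would mean that an antibody can reach less TIM-3 on those cells. To write "express less," I need to know about the rest of the protein.

The case I have in mind is healthy human CD8+ cells given CD3/CD28/CD2 stimulation and IL-2. Their surface stain fades between days 4 and 14, yet transcript per 18S and protein per actin increase, and the late cells keep a larger fraction inside. TILs may or may not behave that way, so I have to measure it in ours.

At both harvests I'll set aside counted cells from the suspension I stain. The cultures will be mixed, so I'll purify the CD8+ cells first. Then I'll blot equal numbers with D5D5R and quantify against both cell number and actin.

A lower total per cell would support reduced expression. An unchanged or higher one would show that the dimmer stain isn't following the total, and I'd look inside by confocal. A gain appearing only against actin would come from the denominator.

The report will say "surface TIM-3" for the panel and give total protein its own line.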